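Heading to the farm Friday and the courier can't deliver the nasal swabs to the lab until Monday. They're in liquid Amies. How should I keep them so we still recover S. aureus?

Keep them refrigerated at 2 to 8 °C in the Amies. S. aureus is hardy and should recover well after three days, although that exceeds the 48 hours most swab systems are validated for.

Take a cool box to the farm, keep the tubes from touching the ice packs, and store them in a fridge over the weekend. Ship them chilled, ideally handing them over as late as possible so they don't sit in a warm depot. Don't freeze them in plain Amies.

Ask the lab to process them on Monday, enriching overnight in broth with 6.5% NaCl before plating to catch light carriers. If delivery will slip by several more days, vortex, add sterile glycerol to 15 to 20% and freeze, preferably at minus 80 °C.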